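Mass spectrometry is meant to identify the peptide that fastens a protein to a bacterial wall. But a four-residue peptide missing its first alanine, removed by an enzyme still unidentified, has precisely the mass of an untrimmed three-residue one. Only fragmentation tells you which you have.

Likewise, PCR is meant to tell a breeder whether a plant retains an intact gene. In polyploids, a sister locus can yield an equally long product when both true copies carry insertions, so two insertions are scored as one. Both methods let an impostor satisfy an expectation.

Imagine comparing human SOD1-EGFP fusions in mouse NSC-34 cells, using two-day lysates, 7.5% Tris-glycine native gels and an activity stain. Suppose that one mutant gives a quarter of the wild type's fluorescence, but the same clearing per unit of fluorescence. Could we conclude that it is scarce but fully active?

That reading trusts position alone to say whose activity we see, and a coinciding enzyme would pass unnoticed. Our sister locus is mouse SOD1. Its clearing, divided by the mutant's small fluorescence, could disguise a real defect.

So we couldn't. On these gels, SOD1-EGFP runs too close to the mouse enzyme for trustworthy densitometry. Keep it for imaging and denaturing blots, and measure activity with SOD1-tdTomato, which separates sufficiently. Verify that untransfected cells and an inactive fusion leave the fusion positions uncleared, and then compare the mutant with wild type.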